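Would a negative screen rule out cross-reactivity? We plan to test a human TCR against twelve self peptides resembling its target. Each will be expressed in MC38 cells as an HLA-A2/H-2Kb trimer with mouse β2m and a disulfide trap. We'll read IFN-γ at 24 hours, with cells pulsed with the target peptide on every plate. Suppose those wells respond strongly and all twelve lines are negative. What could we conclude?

Best answer: Readers will ask whether the T cells were working, but strong responses in the pulsed wells would settle that.

Notice, though, that your positive control and your unknowns display antigen in different ways, and only the unknowns rely on a borrowed design functioning in a mixed-species protein. If that transfer fails, every sample reads negative regardless of what it contains.

For HLA-A2/H-2Kb this is a real possibility. Trimers combining mouse β2m with the trap, or with Y84A, can produce no response even when they carry the TCR's own target. Why is unknown. Twelve blanks would thus say nothing dependable about specificity, and you might clear a receptor that does react with self.

Build the target-peptide trimer first, using human β2m, unmodified Y84, H74L and a linker without cysteine. This design has the best support, although it hasn't been established which alteration brings recognition back. Require a response above a matched irrelevant-epitope trimer before making the panel, and then put both on every plate. Success with one epitope doesn't validate the others, so also titrate each self peptide onto cells expressing the untethered heavy chain before trusting its trimer's negative result.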